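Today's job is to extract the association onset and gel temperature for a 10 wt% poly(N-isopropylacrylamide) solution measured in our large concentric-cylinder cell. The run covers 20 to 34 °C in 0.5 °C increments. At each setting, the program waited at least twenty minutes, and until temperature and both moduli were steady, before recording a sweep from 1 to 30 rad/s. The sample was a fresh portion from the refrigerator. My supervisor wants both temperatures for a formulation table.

The first thing to settle is whether the logged temperature was the liquid's temperature when each point was taken. During continuous heating in a big cell, it may not be. The reading is off by roughly the heating rate times the sample's lag time minus the heating rate times the sensor's lag time. A sluggish sensor could therefore make a transition appear too cold. That explanation is unproven and instruments disagree, so for ramp data I would check the direction at several rates and keep the value where the slow runs agree.

These sweeps, however, were recorded after long holds, with everything steady. The heating rate was zero, and liquid and sensor had both caught up. I need no extra runs or lag correction, and can use the temperatures as recorded.

First, I will plot G′ against temperature at 5 rad/s and mark where it rises from the baseline.

Second, I will repeat that at the other frequencies to confirm that the rise begins at the same setting. This goes in the table as the pre-gel onset, since associating chains can raise G′ before a network spans the sample.

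Third, I will calculate tan δ = G″/G′ and plot it against temperature, with one curve per frequency. The gel point is where the curves meet. The plain crossing of G′ and G″ generally depends on frequency, so I will use the meeting point.

Fourth, I will calculate the relaxation exponent there as n = 2δ/π, with δ in radians. As a check on my arithmetic, G′/cos(nπ/2) should equal G″/sin(nπ/2) at that temperature.

Finally, I will enter both temperatures with the concentration, the hold protocol and the 0.5 °C spacing, which limits how finely I can quote them. The existing file is enough to finish the job.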